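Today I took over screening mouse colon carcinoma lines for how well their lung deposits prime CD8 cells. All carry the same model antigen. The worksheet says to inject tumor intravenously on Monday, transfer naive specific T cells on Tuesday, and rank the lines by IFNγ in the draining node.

Tuesday's transfer could rank the effects of injection debris. In melanoma, that early response is exceptional: established nodules still activate CD8 cells but yield few IFNγ producers, even without growth or nodal invasion.

I will keep Tuesday as a positive control and rank on transfers a week after seeding, checking nodes for tumor by PCR. Against unchallenged mice, I will measure CD69 at 24 hours and restimulated IFNγ at five days. CD69 without IFNγ would suggest incomplete differentiation. Published findings disagree and carcinoma may differ, so I will compare both timings in one line first.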